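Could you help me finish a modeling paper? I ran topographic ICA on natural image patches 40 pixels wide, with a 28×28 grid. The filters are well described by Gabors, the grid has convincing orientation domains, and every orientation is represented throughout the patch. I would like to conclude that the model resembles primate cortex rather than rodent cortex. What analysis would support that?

Your claim depends on redrawing the map with each unit at its fitted receptive-field center. Primate cortex follows visual position smoothly, whereas your grid does so only in fragments. Its domains will probably dissolve when redrawn, and thorough mixing would also explain your excellent coverage.

Keep units with mean absolute fit errors within 12.5% of the filter's range, and plot their centers in cyclic orientation colors, unsmoothed. Next, make four equal orientation classes, repeating with five and six. Bin each class's M centers into B equal cells, choosing B close to M. Sum p log(pB) over occupied cells, where p is the cell's fraction of centers. Locate that score among 10,000 uniform random placements of M points in the same area.

Typical or low scores undercut your claim, provided the test detects realistic synthetic domains at your sample size. Trust a high score only if it also beats orientations shuffled across the same centers.

If the model fails, do not call it rodent-like either, since rodent cortex lacks the domains on your grid.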